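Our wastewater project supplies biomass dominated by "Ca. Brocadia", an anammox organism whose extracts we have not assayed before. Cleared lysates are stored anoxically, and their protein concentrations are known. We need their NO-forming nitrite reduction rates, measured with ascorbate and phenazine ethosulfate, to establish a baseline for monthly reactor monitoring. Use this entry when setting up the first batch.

A rate taken from vials shaken by habit could set the baseline too low. Shaking ought to help expel NO, but it has been observed to decrease activity in Kuenenia extracts. That evidence is narrow and unexplained, so Brocadia needs its own check.

1. Dilute lysate to 20–40 µg protein per mL in anoxic 200 mM phosphate, pH 6.2, with 1 mM ascorbate and 0.2 mM phenazine ethosulfate. More acidic buffer or ascorbate above 2 mM risks abiotic nitrite loss.
2. Add 0.5 mM nitrite and seal 0.3 mL per 20 mL vial. The spare volume probably relieves NO inhibition, and the thin layer should lose gas unaided.
3. For this first batch, run both standing and shaken replicates. Give each set enzyme-free blanks so that background chemistry cannot pass for a benefit.
4. Follow nitrite for two to four hours at 30 °C in darkness, because depletion is slow. Divide the blank-corrected linear rate in µM/s by protein in mg/mL for nkat/mg.
5. Make standing incubation the monthly routine unless shaking clearly wins, since faster gas transfer alone does not guarantee higher activity.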